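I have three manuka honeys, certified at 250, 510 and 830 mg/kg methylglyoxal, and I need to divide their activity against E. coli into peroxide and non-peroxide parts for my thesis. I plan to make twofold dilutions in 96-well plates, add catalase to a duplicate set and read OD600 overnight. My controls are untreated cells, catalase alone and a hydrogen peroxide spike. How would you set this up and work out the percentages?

Add artificial honeys matched to your three methylglyoxal (MGO) contents, and test each with and without catalase. Catalase can shorten the growth delay caused by MGO itself, so assigning its whole effect to peroxide can inflate that share. None of your current controls would reveal this. The evidence is thin, and there is no established correction factor.

1. Dilute real and artificial honeys identically across 1–32% w/v, with replicates, and inoculate at about 1,000 cells/mL. Expect delays around 1–4% and no growth around 8–16%. Add intermediate doses where delays are measurable.

2. Keep your controls and add a sugar-only series, even if that takes another plate.

3. Use the least catalase that clears a peroxide spike in honey. Test an equal mass of albumin too, since rescue by albumin would suggest protein binding.

4. Read for a full 24 hours. Delayed cultures usually catch up, so endpoints miss the effect, while short runs make delay look like complete inhibition.

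5. Interpolate when each well reaches 10% of the untreated maximum blank-corrected OD. Subtract the crossing time of broth with the same catalase treatment to obtain the delay, D. List wells that never cross as over 24 hours and omit them from subtraction.

6. At each dose, calculate P = D(honey) − D(honey + catalase) and R = D(MGO) − D(MGO + catalase).

7. Give the peroxide share as roughly (P − R)/D(honey) to P/D(honey), with the rest non-peroxide. If P does not exceed R beyond replicate error, you have not shown a peroxide contribution. If R is negligible, simple subtraction is enough.

8. Compare this with directly measured peroxide production in diluted honey, because the adjustment is unvalidated. It assumes that delays add and that MGO acts alike in real and artificial honey.

Do not label the whole remainder MGO, since other components can inhibit. If growth is all-or-nothing, compare minimum inhibitory concentrations instead.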